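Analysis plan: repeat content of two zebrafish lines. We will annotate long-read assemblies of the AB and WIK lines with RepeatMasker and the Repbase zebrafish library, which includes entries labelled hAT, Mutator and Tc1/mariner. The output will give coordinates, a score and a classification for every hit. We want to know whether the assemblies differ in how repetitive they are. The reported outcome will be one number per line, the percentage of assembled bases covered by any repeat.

We will use the library as supplied. Its classifications become a problem when hits are totalled by superfamily, because the supposedly autonomous zebrafish Mutator entries do not match Mutator transposases. Such a breakdown would require checking each family's catalytic domain and listing unsupported hits as unconfirmed. Our outcome pools all repeats, and a base contributes equally whatever superfamily its matching entry is assigned to. Renaming a family would leave both percentages unchanged, so no transposase check is needed.

Both assemblies will be processed with the same library release, search engine and sensitivity settings. Within each assembly, we will merge overlapping repeat intervals so that no base is counted twice, then sum their lengths. Repeat content will be calculated as 100 × covered bases / assembled bases, with gap positions excluded from both terms.

Hits to the entries labelled Mutator will stay in the numerator with all the others. We will report the two percentages and their difference in percentage points.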